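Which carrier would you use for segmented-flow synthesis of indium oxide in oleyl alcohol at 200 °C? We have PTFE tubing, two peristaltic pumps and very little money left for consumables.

Use nitrogen. It costs almost nothing and needs no separating from the product.

1. Pump precursor with one pump and nitrogen from a gas bag with the other, meeting at a tee before the bath.
2. Start near 0.2 mL/min each in 1 mm tubing. The gas expands about 1.6 times, so time a slug to get the residence time.
3. Secure the outlet in a vented receiver in the hood, since PTFE weakens at 200 °C, and expect water from esterification to speed things up.
4. Flush with warm solvent after each run, and check that your pump tubing tolerates the feed.

The liquid still touches the wall with gas segmentation. If fouling becomes limiting, try three volumes of water to four of precursor and let it boil, since steam may keep the droplets moving. Water could hydrolyse your precursor, so check for hydroxides by XRD. Failing that, buy a little Galden HT270 and recycle it. Avoid hydrocarbon oils, which mix with oleyl alcohol.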